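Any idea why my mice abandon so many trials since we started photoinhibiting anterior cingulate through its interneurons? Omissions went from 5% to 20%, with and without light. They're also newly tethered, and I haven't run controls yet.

The tether is my best bet, because it's new and is present on every trial. You can't yet rule out the inhibition, though, since its effects could carry over into unlit trials. I'd consider these causes, in order:

1. The cord is restricting or distracting them. Look on video for twisting, tugging or trouble reaching the ports. Use a light cord and a freely turning rotary joint, support the weight, and allow three to five tethered sessions without light.

2. Motivation has dropped. Recent surgery, extra food or water during recovery, or longer setup times can all do this. Check weights, implant sites and restriction, especially if omissions climb late in the session.

3. Inhibition is outlasting the trial. Anterior cingulate contributes to effort and engagement, so repeated silencing could affect the whole session. See whether omissions rise after light trials. If so, use the lowest effective power, illuminate only 20 to 25% of trials, taper the offset and lengthen the intertrial interval. With ChrimsonR, fast trains can leave inhibition that a taper may not fix, so also try about 10 Hz, recording to check that it still silences your region and that firing recovers promptly.

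4. Light is escaping. Visible flashes can distract them, and a laser that emits between trains can inhibit continuously. Shield the connectors and measure tip power with the command at zero.

The quickest test is to run the same mice untethered, tethered with the laser powered off, and tethered with stimulation, ideally twice each in counterbalanced order. If the cord alone gives 20%, you have your answer. If omissions remain high untethered, look at motivation and recovery, then at surgical damage or opsin overexpression. If they rise only in stimulation sessions, repeat with the light blocked at the ferrule to separate visible flashes from effects in the brain.

Get tethered omissions stable below about 10% before collecting more data, and start fluorophore-only controls now, since expression takes three to four weeks. If those mice perform normally with identical light and tethering, you may have a real effect on engagement, best tested by comparing whole sessions with and without light.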